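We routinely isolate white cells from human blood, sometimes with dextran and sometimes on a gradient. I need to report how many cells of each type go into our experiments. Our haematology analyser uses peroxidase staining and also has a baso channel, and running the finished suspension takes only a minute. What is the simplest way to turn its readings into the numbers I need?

Use only the baso-channel total from that run. Both isolation procedures cause neutrophils to lose myeloperoxidase, so the analyser mistakes some for monocytes, even on unflagged runs. The baso channel measures nuclear features and escapes this problem. Determine the proportions on the same suspension by counting a stained cytospin, or by flow cytometry with lineage markers when you need precise monocyte figures. For each cell type, the number used equals total concentration multiplied by aliquot volume multiplied by that type's independently measured fraction. Record where the fractions came from.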